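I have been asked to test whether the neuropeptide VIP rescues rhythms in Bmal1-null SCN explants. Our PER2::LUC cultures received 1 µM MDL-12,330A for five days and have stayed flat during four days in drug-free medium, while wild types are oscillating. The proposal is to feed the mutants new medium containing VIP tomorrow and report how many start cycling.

Tomorrow's feed would also be their second washout, which by itself usually restarts these mutants after this inhibitor. I could easily credit VIP for that. Prompt wild-type recovery does not show that one change was enough for the knockouts.

I will first transfer them into fresh drug-free medium without peptide and record for at least a week, looking for repeated peaks like their baseline ones. The evidence is limited, so I will count recoveries after each change. Only viable slices that remain arrhythmic will enter a rescue test of VIP against vehicle.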